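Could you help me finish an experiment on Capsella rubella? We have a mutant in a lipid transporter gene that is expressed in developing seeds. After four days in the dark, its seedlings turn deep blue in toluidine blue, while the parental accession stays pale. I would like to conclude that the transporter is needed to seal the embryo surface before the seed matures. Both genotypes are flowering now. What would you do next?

Leaky seedlings can come from embryos that excluded dye normally, so your result does not yet date the defect. Stain the embryos themselves.

First establish the right age. In Arabidopsis, even normal embryos only begin resisting dye around mid torpedo, well after the cuticle looks complete. The evidence comes from a few Arabidopsis genotypes, so check both timing and staining conditions on a developmental series of your parental Capsella. You want embryos that fill the seed, have not dried, and stay mostly pale.

Tag opening flowers, harvest both genotypes together, and verify that the mutant is not lagging. Dissect plenty of embryos, since perhaps only half will reveal a defect. Put undamaged ones in baskets, immerse for one minute in 0.05% (w/v) toluidine blue plus 0.4% (v/v) Tween 20, and wash five times in ample tap water. Photograph with undyed controls and score frequency and extent, keeping misshapen embryos separate.

Blue mutant embryos beside pale parental ones would support your conclusion. If both stay pale, the barrier probably fails later.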